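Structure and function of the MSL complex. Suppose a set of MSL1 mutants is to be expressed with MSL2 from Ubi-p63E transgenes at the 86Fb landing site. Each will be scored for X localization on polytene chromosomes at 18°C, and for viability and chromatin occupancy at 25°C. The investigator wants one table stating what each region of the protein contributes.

Such data arise from two incubators for practical reasons: cool rearing gives good polytene chromosomes, while warm rearing speeds up crosses. Reading across the table then quietly assumes a constant protein dose. In adult msl-1-null females with wild-type MSL1 and MSL2-FLAG transgenes of this kind, that assumption is false. Both proteins stand higher at 18°C than at 25°C, contrary to the familiar GAL4/UAS pattern. Whether larvae, males or mutant proteins behave likewise remains unsettled.

Therefore, examine the tissue actually assayed, which for spreads is the third-instar salivary gland. Split a cross between the incubators, match the samples for sex and stage, and blot a twofold dilution series of each on one gel. Measure MSL1 and its partners against total protein, and reproduce any difference in another rearing. Mutants and controls must also share temperature and transgene copy number.

Similar levels require no adjustment. If they diverge, the first option is to bring the assays to one temperature. Combine localization with viability or occupancy only after the key result holds there.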